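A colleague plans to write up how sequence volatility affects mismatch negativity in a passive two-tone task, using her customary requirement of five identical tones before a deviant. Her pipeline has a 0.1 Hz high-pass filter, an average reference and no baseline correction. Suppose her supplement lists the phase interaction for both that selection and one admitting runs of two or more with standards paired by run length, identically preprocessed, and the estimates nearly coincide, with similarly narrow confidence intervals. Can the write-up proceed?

Yes, it can. The concern with this pipeline is that a five-repetition requirement sometimes misses the stable–volatile difference despite a strong overall mismatch response. That is why a new comparison of this kind should prespecify two repetitions with matched standards.

Her supplement, however, already shows what that alternative would do. With preprocessing held constant, neither the size of the interaction nor its precision depends appreciably on the rule, so her conclusion is the same either way. She should keep the five-repetition result and cite the supplement alongside it.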